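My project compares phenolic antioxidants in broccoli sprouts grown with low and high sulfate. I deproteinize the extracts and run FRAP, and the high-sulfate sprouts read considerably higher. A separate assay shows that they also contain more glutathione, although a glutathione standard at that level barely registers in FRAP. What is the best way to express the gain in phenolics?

FRAP signals from phenols and thiols do not simply add. A barely detectable thiol at twice the phenol's concentration can roughly double the response, occasionally nearly quintupling it, which simple recycling underpredicts. Your gain could therefore be assay bias. Repeat both groups, adding 2.5 moles of mercury(II) acetate per mole of thiol before the reagent, and compare those values. Mercury is highly toxic, so segregate its waste. Use CUPRAC if you want an additive total. These factors come from pure compounds, so confirm that masking cancels a glutathione spike in your extracts.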